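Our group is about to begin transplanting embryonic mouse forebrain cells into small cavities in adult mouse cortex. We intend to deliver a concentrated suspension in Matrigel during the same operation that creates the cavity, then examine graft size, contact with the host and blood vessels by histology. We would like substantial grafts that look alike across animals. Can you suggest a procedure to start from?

Begin with one volume of Matrigel to four of medium. It is tempting to use more for a sturdier plug, but at 1:2 or 1:3 the graft often fails to meet the host all round, and its size is less predictable. You also get more graft at 1:4 than at 1:3 or 1:5.

Keep the carrier cold, include VEGF and methylprednisolone, and take up E12.5 telencephalic cells at around 500,000 per µL. Let the bleeding stop before filling. A cavity 1.25 mm wide and 1 mm deep takes 1.23 µL, plus about 0.5 µL as fluid soaks into the tissue. Close after 10–30 minutes of gelling. Apart from the ratio, these numbers are simply ones that work.

Look for setting in the filled cavity. Should a low-protein lot refuse to gel despite time, warmth and controlled bleeding, use more Matrigel.

Experience differs between labs, so run the mix you would otherwise have used alongside 1:4, in several animals each. Match the lot, density, volume and handling, and read area, gaps and variability blind at two weeks. You can learn which fills better this way, though not the reason. If neither closes the gaps, inspect your bleeding control, top-off and delivery temperature.

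Measure vessels separately, with the opposite hemisphere as your reference. Expect around half the normal density at four weeks, and do not count on 1:3 to fix that. If vessels are your chief concern, include 1:5, which might do better but has no established advantage.

This guidance is for 1.25 mm cavities, and 1:4 fills 2 mm ones evenly too. It is not established across lots, against mixes richer than 1:2, or for sparse suspensions, other cells or scaffolds, or chronic, unconfined or wider sites. For your fresh cavities, go with 1:4 unless your alternative does at least as well.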